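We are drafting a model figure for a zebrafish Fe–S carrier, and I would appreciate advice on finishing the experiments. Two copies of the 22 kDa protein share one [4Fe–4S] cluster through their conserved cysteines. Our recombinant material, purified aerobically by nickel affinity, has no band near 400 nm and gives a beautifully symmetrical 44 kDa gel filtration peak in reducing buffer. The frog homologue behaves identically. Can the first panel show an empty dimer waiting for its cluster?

Drawn now, that panel could make the apo protein twice its real size and put assembly in the wrong order. Your chains may be monomers that pair only when something fills the shared site, and a colorless contaminant such as zinc can fill it throughout a preparation. Reductant leaves that link intact, peak symmetry says nothing about it, and the frog protein may have acquired it in the same way.

Begin by holding an aliquot at room temperature overnight in 25 mM MOPS, pH 7.0, containing 100 mM dipicolinic acid. Give this the most care, and do not substitute a short EDTA treatment. Inject stripped and unstripped samples at matching concentrations onto one calibrated column in degassed, reducing buffer. A new peak near 22 kDa suggests that metal was the link.

Meanwhile, make the alanine substitutions at the shared cysteines and verify folding by CD or NMR. If this variant runs as single chains both before and after chelation, you have located the link. Should there be another cluster site, remove it in its own construct to test whether the shared one is sufficient.

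Next, clear the chelator from the stripped protein and incubate it overnight without oxygen in 5 mM DTT with up to a twelvefold excess each of ferric chloride and sodium sulfide. Desalt and rerun it. You are looking for a colored dimer that the variant cannot form. Do not be alarmed if roughly half remains colorless monomer.

Determine iron and acid-labile sulfide straight away, as these clusters can be lost over hours. With cluster confined to dimers, clusters per dimer = (bulk Fe per two subunits)/(4f), where f is the dimeric fraction of protein. Deduct any clusters bound elsewhere.

If the results line up, draw two monomers joined by the arriving cluster, noting that cellular partners could alter this. Keep your original panel if the dimer survives mutation and verified stripping. This mechanism has limited in vitro support, so measure metals on both sides of the chelation step.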